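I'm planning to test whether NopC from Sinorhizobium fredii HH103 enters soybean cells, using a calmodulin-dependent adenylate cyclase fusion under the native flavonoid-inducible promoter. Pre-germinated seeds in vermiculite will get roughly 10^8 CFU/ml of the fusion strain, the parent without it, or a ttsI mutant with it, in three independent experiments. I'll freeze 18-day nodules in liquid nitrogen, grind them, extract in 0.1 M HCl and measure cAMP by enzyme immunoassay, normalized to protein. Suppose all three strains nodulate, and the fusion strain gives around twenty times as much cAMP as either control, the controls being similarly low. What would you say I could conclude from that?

My first thought is timing, since secretion could have subsided by day 18. But cAMP is turned over far faster than nodules develop, so a twentyfold excess implies recently active cyclase. Shutdown could explain a negative result, but it doesn't undermine this positive one.

Could the cAMP arise without delivery? The ttsI mutant probably barely expresses the fusion, because TtsI activates that promoter, so it doesn't control for enzyme inside bacteroids. However, bacteria lack calmodulin, which stimulates the cyclase roughly a hundredfold to a thousandfold, so retained enzyme is unlikely to explain this much signal. Grinding could bring the two together, but liquid nitrogen stops catalysis and 0.1 M HCl, at about pH 1, inactivates the enzyme provided the powder thaws in acid. Bacteroid breakdown in living tissue should also be minor in such young nodules.

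I would conclude that the NopC fusion reaches the cytosol of soybean nodule cells in a TtsI-dependent manner, as expected for a type 3 effector. The result doesn't tell me when delivery began or what NopC does there. A structural secretion mutant that still expresses the fusion would formally establish the route.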